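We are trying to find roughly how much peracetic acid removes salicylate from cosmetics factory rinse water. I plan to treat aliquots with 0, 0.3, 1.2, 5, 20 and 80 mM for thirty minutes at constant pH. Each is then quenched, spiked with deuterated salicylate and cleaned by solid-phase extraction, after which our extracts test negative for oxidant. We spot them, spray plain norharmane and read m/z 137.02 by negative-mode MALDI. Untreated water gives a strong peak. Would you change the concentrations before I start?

Keep the broad series you have planned. Closely spaced levels are needed when peracetic acid is in the norharmane spray itself, where it changes crystal growth and a signal gain near 5 mM becomes a loss by 10 mM. Your oxidant is gone before the sample meets the matrix, so it cannot affect the coating. You can read the results as an ordinary dose response.

Run three independent reactions at each dose, with identical temperature and timing. Carry the zero-dose water and a reagent blank through the same quench and extraction. Prepare calibration standards with the same amount of deuterated salicylate, randomize the spot positions, and coat everything together.

Convert each ratio of unlabeled to labeled salicylate into a concentration, C. Percent removal is 100 × (1 − C/C₀), where C₀ is the zero-dose concentration. Plot removal against the logarithm of the nonzero doses and find the pair that brackets your target. Add intermediate doses only if you need a tighter estimate. If none reaches the target, report that for this pH and contact time.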